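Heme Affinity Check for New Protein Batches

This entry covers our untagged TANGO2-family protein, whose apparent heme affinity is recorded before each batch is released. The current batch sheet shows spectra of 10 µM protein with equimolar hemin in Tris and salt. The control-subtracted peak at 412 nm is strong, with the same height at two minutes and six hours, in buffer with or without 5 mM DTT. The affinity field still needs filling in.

A hasty fit that treats added hemin as free hemin would overestimate Kd, but the ordinary quick titration is sound here. Long incubations and reductant matter when a homolog's peak develops over hours or improves with DTT. This batch reaches its full signal within two minutes either way, so proceed as usual.

1. Put 10 µM protein in one cuvette and buffer in another. Omit DTT, which brings no benefit here and can degrade heme.
2. Add fresh hemin in DMSO equally to both, stepping from 0 to 30 µM. Keep the additions small to limit dilution.
3. Scan after about two minutes at each step, once the reading is steady, because the fit assumes equilibrium.
4. Subtract the hemin reference and starting protein absorbance at 412 nm to isolate the binding signal.
5. Fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where P and H are total protein and heme and S = P + H + Kd. This allows for the hemin that the protein takes up.
6. Record the apparent Kd with the buffer and temperature, so batches can be compared.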